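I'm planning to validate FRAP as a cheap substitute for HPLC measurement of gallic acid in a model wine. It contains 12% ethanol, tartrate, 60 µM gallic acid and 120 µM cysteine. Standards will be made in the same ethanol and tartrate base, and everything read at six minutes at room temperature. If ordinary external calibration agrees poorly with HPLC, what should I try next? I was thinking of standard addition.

Best answer: Most people would blame the ethanol or tartrate, but your standards already contain both.

What they lack is the sample's second reducing agent. Whenever a detection reaction turns the analyte into something that a bystander can react with, the bystander may generate extra signal, however unresponsive it is alone. Standard addition only rescues you if that interference multiplies the response by a constant factor.

Your bystander is cysteine. At two moles per mole of gallic acid, it roughly doubles FRAP readings in simple solutions, so I wouldn't be surprised by an apparent 100 to 120 µM, though your base may change the size. Reaction with the oxidised phenol is a likely but unconfirmed cause, and simple recycling stoichiometry tends to underpredict it. At a fixed thiol level, the excess also changes fairly little as gallic acid rises. Standard addition would thus count much of it as phenol already present, and you might abandon a usable assay.

Try masking instead. Before the FRAP reagent, add mercury(II) acetate at 2.5 moles per mole of cysteine, which is 0.30 µmol per mL of your wine. It is highly toxic, and all residues need hazardous-waste disposal. If ageing leaves the thiol content uncertain, run a dose series and pick the plateau where the tubes stay clear, since too little leaves thiol active and too much causes turbidity. Unmasked CUPRAC would give an additive total, but that includes cysteine and wouldn't match your HPLC figure. Once mercury is shown to leave the blank unchanged and to bring the mixture within about 10% of gallic acid alone, repeat the HPLC comparison.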